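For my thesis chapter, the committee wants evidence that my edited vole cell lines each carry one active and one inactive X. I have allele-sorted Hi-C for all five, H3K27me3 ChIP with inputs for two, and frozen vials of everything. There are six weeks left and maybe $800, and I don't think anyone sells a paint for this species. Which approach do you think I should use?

I'd use your Hi-C for all five lines and add H3K27me3 immunofluorescence and a small allele-specific expression test. You don't need a paint.

Thaw the cells now, and meanwhile compare the two X haplotypes at matched depth. Expect weaker TADs and compartments on the inactive one, possibly with megadomains, though I wouldn't require those in a vole.

For dosage, count only interchromosomal (trans) pairs, excluding those joining the two Xs. Cis pairs can inflate the inactive X, more so if an edit alters its folding, so normalising to unedited cells isn't a reliable fix. Assign each end by its own SNPs, then divide the inactive/active X ratio by the same parental ratio summed over autosomes, omitting aneuploid ones. Expect about 1, within the autosomal spread. The bias may differ in voles or with your protocol, so check against your two ChIP inputs. Those ChIPs should also show H3K27me3 enrichment on the inactive homolog.

Next, score 100 to 200 nuclei per line for a single H3K27me3 domain, ideally with unedited female and male controls. Some voles have large heterochromatin blocks, so DAPI alone can mislead.

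For direct evidence of silencing, Sanger sequence cDNA and genomic DNA across SNPs in Xist and three X-linked genes unlikely to escape. Include no-RT controls. Both alleles in DNA, with Xist expressed from one and the other genes from the other, makes a convincing case. Allow roughly $400 for this and $200 for staining if you can borrow antibody, and three to four weeks overall.

If a line has mixed inactivation, the bulk assays will average out. In that case, use RNA FISH for Xist and a nascent X-linked transcript, with probes labelled from your own PCR products. Ratios can't distinguish 1:1 from 2:2, but chromosome counts are cheaply settled with 20 Giemsa-stained spreads.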